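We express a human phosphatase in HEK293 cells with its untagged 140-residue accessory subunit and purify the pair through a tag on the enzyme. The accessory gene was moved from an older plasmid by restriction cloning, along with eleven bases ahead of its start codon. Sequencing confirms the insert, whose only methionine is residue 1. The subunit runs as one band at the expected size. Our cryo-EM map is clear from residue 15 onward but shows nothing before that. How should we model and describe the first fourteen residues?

The answer follows from how a stretch of protein comes to be missing from a map.

A map averages many particles, so a residue appears only if it is present and occupies much the same position in most of them. A blank can therefore mean either absence or movement.

Absence can begin at translation. Ribosomes scan the message from its capped end, and inherited bases ahead of the intended start may shift initiation to a later methionine. Starting at methionine n removes n − 1 residues, so the mass lost is about 0.11 × (n − 1) kDa. If n is small, the product looks almost normal on a gel and may still bind its partner. A tag on that partner then recovers it as readily as the intact chain. In that situation, you would remove the inherited bases and compare the product with a deliberate truncation before calling the terminus flexible.

This route needs an early internal methionine. To explain the present gap, one would have to lie at or before residue 15, giving a loss of up to about 1.5 kDa. This subunit has no internal methionine at all. The eleven bases have no such start to favor, and there is no corresponding control to build. Keep the construct and proceed as usual.

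1. Confirm the residue numbering against clear side chains in the ordered region.
2. Inspect the unsharpened map at a lower contour for weak density extending from residue 15.
3. Build from residue 15, adding earlier residues only where density supports them.
4. Refine and validate the model normally.
5. Deposit the full encoded sequence, leaving residues 1–14 unmodeled.

Describe those residues as unresolved and probably mobile. The word "probably" belongs in any such description, because a map alone does not measure movement.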